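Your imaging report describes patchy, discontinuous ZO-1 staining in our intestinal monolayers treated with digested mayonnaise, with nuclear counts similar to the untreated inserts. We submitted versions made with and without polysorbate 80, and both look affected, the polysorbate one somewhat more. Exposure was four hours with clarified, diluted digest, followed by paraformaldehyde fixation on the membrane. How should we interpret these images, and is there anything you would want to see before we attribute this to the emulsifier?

The images suggest disrupted tight junctions without major cell loss, but they don't yet implicate polysorbate 80. Since both versions are affected, the likeliest cause is something they share, namely bile salts, residual enzymes, or fatty acids released from the oil. Polysorbate may add to that, directly or by increasing lipid digestion. Similar nuclear counts don't establish that the cells were healthy.

Before attributing it, I would want to see:

- A food-free digest at the same dilution. If this also disrupts ZO-1, improve protease inhibition or dilute further until it doesn't.
- Polysorbate in that blank digest, at the mayonnaise-equivalent concentration and a few multiples, to test for a dose response.
- Free fatty acids, pH and osmolality in both mayonnaise digests, to check that the exposures are comparable.
- TEER, lucifer yellow passage and LDH release, to separate junction opening from toxicity.
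- Blinded scoring of junction continuity from z-stacks at identical settings, since an uneven membrane can make ZO-1 look broken in a single plane.

Start with the existing slides and the blank digest, as these are the quickest checks. Then compare the formulations using three independent digestions and cell passages, adding a 24-hour washout to assess recovery. If both remain badly affected, shorten exposure to two hours. A reproducible excess with polysorbate, matched by greater leakage, would support an emulsifier contribution.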